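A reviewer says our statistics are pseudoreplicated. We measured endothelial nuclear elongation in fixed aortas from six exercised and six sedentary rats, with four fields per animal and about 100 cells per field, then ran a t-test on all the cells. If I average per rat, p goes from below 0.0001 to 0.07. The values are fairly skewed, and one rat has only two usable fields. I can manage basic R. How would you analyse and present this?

The reviewer is right: exercise was assigned to rats, so n is six per group. I'd use one summary per rat as the main analysis. Assuming elongation is a length-to-width ratio, log-transform the cell values to reduce skew, average within each field, then average the fields within each rat. Run `t.test(mean_log ~ group, data = rats)` and exponentiate the difference and its confidence limits to get a ratio of geometric means.

Keep the rat with two fields. Its estimate is a little less precise, which rarely matters much.

As a check, or if the reviewer wants the nesting modelled, load lmerTest and fit `lmer(log(elongation) ~ group + (1 | rat/field), data = cells)`, giving every rat a unique ID. This handles the unequal sampling and should give a similar answer, with roughly ten degrees of freedom for group. Commit to your main analysis now, whichever p turns out smaller.

Present a SuperPlot, with cells as faint points, the twelve rat summaries on top, and animal, field and cell counts in the legend. Lead with the percentage difference and its 95% confidence interval. If p stays near 0.07, describe the result as inconclusive, since it doesn't establish the absence of an effect either.

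Your reply could read: "We agree, and have reanalysed the data with the animal as the experimental unit and revised our conclusions accordingly."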